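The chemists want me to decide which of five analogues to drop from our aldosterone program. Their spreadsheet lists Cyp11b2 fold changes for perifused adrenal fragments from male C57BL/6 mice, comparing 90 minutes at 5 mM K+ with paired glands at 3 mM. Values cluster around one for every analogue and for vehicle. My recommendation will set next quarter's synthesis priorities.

Ordinarily I would rank by percent inhibition, but vehicle shows no induction, so I would be ranking noise. The likely reason is the donors' sex: this potassium step about doubles Cyp11b2 in female fragments and appears to leave male ones unchanged. That explanation has only modest support, so I will first confirm a doubling with vehicle in females, including the usual overnight potassium-deficient diet, whose own role is untested. Then I will retest all five analogues in females and rank them against vehicle. Until then, none gets dropped.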